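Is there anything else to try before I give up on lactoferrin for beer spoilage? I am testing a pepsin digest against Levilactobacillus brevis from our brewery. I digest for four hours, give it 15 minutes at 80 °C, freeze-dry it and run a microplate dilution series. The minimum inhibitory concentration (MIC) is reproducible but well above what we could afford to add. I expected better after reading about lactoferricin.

Try stopping the pepsin at pH 8.0 with no heating. Your 80 °C treatment can make a lactoferrin digest on the order of twenty times less potent, and it would affect every replicate alike.

You may have read that lactoferricin is heat stable, but your powder may hold very little of it. Bigger fragments, or several peptides working together, may be responsible for inhibition. Heat might unfold or aggregate them, though that explanation has not been established.

Here is how to find out.

1. Make a 5% (w/v) lactoferrin solution at pH 3.0. Add 30 mg of pepsin per gram of protein and incubate at 37 °C for four hours.
2. Take half and slowly stir in 1 M NaOH until the reading stays at pH 8.0. Keep this portion unheated.
3. Give the rest your usual heat treatment. Once it cools, match its pH and salt to the first portion.
4. Check digestion by SDS-PAGE, as leftover lactoferrin can inhibit bacteria too.
5. Freeze-dry both portions without ultrafiltering them, because separated fractions can be far weaker.
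6. Run the two beside a salt-matched enzyme blank and undigested lactoferrin, which may do as well or better. Base concentrations on starting protein and keep one endpoint. Complete inhibition may need more than 50% inhibition does.
7. Divide the heated MIC by the unheated MIC, then repeat from fresh digests. Getting four or more repeatedly suggests a real loss. A difference of one well in a twofold series is ordinary variation.

Please don't just divide your present MIC by twenty. Support for that number is limited, and your isolate may be insensitive even to unheated material. If the unheated digest does meet your budget, test it in beer, including any pasteurisation that follows dosing. Also, should you switch to trypsin or chymotrypsin, use a suitable inhibitor, since both remain active at pH 8.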